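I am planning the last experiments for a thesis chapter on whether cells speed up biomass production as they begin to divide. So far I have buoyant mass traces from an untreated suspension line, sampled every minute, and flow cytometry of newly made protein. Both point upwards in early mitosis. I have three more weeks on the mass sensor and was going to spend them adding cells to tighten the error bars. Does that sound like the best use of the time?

Spend those weeks on a swelling control. More untreated cells would only sharpen a slope that may include solutes gained as mitotic cells swell. Your cytometry can be correct without explaining the extra mass.

First, find an EIPA dose that prevents the volume increase but preserves G2 growth, beginning with 10 µM. Apply it one to four hours before mitosis and throughout recording. If you detect entry through swelling, establish another marker.

Next, alternate drug and vehicle runs. Divide each cell's mass-normalised slope for mitotic minutes 0–15 by that for its final 30 minutes of G2. The difference between treatment means estimates what swelling contributes.

Meanwhile, test whether the drug alters translation, using ten-minute O-propargyl-puromycin labelling without arrest. Gate prophase on phospho-histone H3 plus cyclin A, and reference G2 within each tube.

Unchanged translation lets you use the inhibited rate as the better estimate of net biosynthesis, whereas reduced translation leaves the question open. State in the chapter that this control has been little tested and that ion uptake is a proposed explanation.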